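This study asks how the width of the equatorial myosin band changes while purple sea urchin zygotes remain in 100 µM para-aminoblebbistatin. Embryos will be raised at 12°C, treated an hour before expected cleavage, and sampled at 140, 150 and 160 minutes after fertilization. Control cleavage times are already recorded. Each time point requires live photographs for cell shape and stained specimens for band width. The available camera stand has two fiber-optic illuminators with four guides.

The primary analysis will include only embryos kept dark until fixation under dim light. Photographing them on the fully lit stand first could produce band narrowing that we would wrongly attribute to the arrested state. The drug's reported photostability does not prevent 5–7 minutes of intense white light from releasing the block without washout.

Live shapes will come from separate 200–300 µL aliquots, imaged briefly with low transmitted light and then discarded. We will plot band width against sampling time for each culture. Elongated, slightly constricted and binucleate cells will be retained, since all occur during arrest. Any culture accidentally exposed to bright light will be reported separately.

As a recovery control, one aliquot will be photographed before and after 5–7 minutes at full brightness, then stained. We will score furrowing and completed division as separate outcomes against dark siblings, logging and matching temperatures. Evidence for release is qualitative, so we will assume no particular completion rate and will first test a range of exposures to set our viewing limit.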